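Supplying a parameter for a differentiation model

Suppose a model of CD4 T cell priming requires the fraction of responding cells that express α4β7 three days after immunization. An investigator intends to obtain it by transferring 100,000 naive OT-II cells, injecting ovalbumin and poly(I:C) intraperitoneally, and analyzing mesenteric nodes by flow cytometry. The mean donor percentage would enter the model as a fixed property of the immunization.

That percentage also depends on transfer size. Transfers of 50,000–200,000 cells yield a higher day 3 α4β7+ fraction in these nodes than transfers of 5,000, although the gap closes by day 5. A single fixed value would carry this dependence into the model's predictions. Include identically immunized recipients of 5,000 cells and collect their nodes on the same day. Subtract their mean percentage from that of the 100,000-cell group, and report the difference, its confidence interval and both doses. Then run the model with each value, labeling its predictions by transfer size.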